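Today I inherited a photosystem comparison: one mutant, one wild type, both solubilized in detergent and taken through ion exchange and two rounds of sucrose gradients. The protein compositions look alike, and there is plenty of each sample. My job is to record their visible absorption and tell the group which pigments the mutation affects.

Ordinarily I would normalize, subtract once and interpret the peaks, but that assumes every pigment in the tube belongs to the complex. Loosely attached carotenoid can get through all those steps in different amounts. A surplus in my wild type would look like mutant pigment loss at 350–520 nm, and a surplus in my mutant would look like a gain.

What would distinguish it? Extraction for HPLC pools loose and integral pigment, and desalting probably won't separate them. I need to see what withstands more purification.

So I'll scan aliquots now, dilute the rest twofold with sucrose-free buffer, and run both side by side on new 10–30% gradients. I'll keep the detergent mild to avoid stripping integral pigments. Then I'll take the same oligomeric band and scan it identically. For both stages, I'll multiply each spectrum by its chlorophyll count over its 550–750 nm area, subtract wild type, and plot the differences together.

I'll propose only features that stay the same and exceed the scatter between wild-type preparations. A fading carotenoid signal with a steady red signal points to carryover. Experience with this check is limited, so if some signal lingers, I'll repeat the run to see whether it levels off.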